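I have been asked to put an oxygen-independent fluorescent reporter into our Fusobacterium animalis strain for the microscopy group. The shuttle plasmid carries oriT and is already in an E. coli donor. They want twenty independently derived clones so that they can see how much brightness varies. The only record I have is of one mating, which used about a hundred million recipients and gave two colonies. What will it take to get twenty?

My first instinct is to heat-shock the recipient, but 15 minutes at 42°C may do nothing for this species. Instead I will give the recipient alone 15 minutes in 12% ethanol, wash it, and then add the donor. That could roughly quadruple efficiency. Untreated cells yield only 10^-8 to 10^-7 transconjugants each, so I will also prepare at least two billion, divided among separate matings. The evidence for ethanol covers just one strain, so I will keep untreated portions and check that my total colony count really rises.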